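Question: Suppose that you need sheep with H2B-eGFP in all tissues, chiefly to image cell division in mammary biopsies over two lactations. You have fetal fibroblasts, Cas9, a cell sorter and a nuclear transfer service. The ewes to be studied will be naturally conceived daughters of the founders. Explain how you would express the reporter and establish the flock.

Model answer: Cloning abnormalities are unlikely to confound the measurements, because the study animals will be conceived naturally. The design does, however, require two generations to live for years with an added version of an essential protein. When such a protein is made too abundantly, damage may build gradually, escaping tests on cultures and newborns.

Pigs show the danger. With H2B-eGFP under the strong CAG promoter, they can appear normal until three to five months and then develop severe neurodegeneration, probably from overexpression. Mice tolerate the reporter, so the outcome in sheep is uncertain, but a similar disease could remove the founders before any lambing.

I would therefore borrow the design that gives healthy breeding pigs with ample signal at half the brightness: a heterozygous IRES-H2B-eGFP insertion in the ACTB 3′ untranslated region. The donor would have sheep homology arms of about 1 kb and no promoter, leaving actin's stop codon and polyadenylation signal in place. I would clone from uniform colonies with correct junctions and one unedited allele, and compare GFP with DAPI in frozen mammary sections. Because onset in sheep could be later, I would follow gait into adulthood before enlarging the flock, examining the brain, spinal cord and muscle of any affected animal.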